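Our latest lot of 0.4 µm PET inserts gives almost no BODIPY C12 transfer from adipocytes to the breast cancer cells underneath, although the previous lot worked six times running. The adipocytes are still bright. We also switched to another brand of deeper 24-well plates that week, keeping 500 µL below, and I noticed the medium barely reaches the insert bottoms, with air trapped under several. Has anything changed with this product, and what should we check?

My best bet is the new plates. If the medium barely reaches the membrane and air is trapped beneath it, fatty acid released by the adipocytes has almost no liquid path to the cancer cells. I don't know of a change to the inserts, though the manufacturer can check the lot for you.

Go back to the old plates, or add enough medium below to cover the membrane's underside by a millimeter or two. That is often 700 to 900 µL, but find the volume using a spare insert, and keep the inside and outside levels about equal. Prewet the membranes, lower each insert at an angle, and check for bubbles again after an hour in the incubator, since they can form as medium warms. Extra volume dilutes the label, so the old plates will give the closest match to your six good runs.

To settle it in one experiment, run the new inserts in the old plates, in the new plates at 500 µL, and in the new plates topped up, all with one batch of adipocytes. Include old inserts if any remain. If restoring contact restores transfer, the lot is fine.

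If it still fails, put BODIPY C12 in your usual medium into cell-free inserts and read the lower medium at 1, 4 and 24 hours, alongside the same dye diluted directly into a well. Little passage despite good contact points to the membrane, so confirm the pore size and density on the box, since 0.4 µm PET comes in versions with very different permeability, and request another lot.

If dye passes freely, check release from the adipocytes, because brightness only shows that they loaded. Measure fluorescence in their medium with and without 1 to 10 µM isoproterenol, and confirm that the albumin or serum hasn't changed, as fatty acid export needs a carrier. Meanwhile, conditioned medium from labeled adipocytes will let you keep working without inserts.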